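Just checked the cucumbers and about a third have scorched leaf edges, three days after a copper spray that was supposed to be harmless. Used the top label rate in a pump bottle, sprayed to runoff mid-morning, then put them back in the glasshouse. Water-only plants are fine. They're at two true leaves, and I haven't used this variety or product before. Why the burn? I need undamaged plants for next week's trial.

My best bet is copper scorch from too heavy a dose on soft seedlings. Cucumbers are copper sensitive, and spraying the top rate to runoff leaves a concentrated deposit where liquid collects at the leaf edges. Use the lowest label rate, keep the bottle shaken, and stop before the leaves drip.

Glasshouse conditions may have added to it, since heat stresses young leaves and slow drying releases more copper. Spray below about 25°C and let them dry in shade with moving air. Also check the mix, because a pH below about 6.5 makes fixed coppers more soluble, and added wetters increase uptake.

Sow replacements today, as scorched tissue won't recover and two true leaves takes two to three weeks. For next week, use the water-only plants or buy untreated seedlings. Even the healthy-looking sprayed plants carry copper that could affect the trial.

If the trial needs copper, take four spare plants per treatment and compare water, a light spray at the low rate, and the top rate to runoff, with one set dried in shade and another in the glasshouse. Three or four days should show whether dose or conditions matter more. If even the gentle treatment burns, suspect the variety or formulation, and switch to one you know or wait for four true leaves.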